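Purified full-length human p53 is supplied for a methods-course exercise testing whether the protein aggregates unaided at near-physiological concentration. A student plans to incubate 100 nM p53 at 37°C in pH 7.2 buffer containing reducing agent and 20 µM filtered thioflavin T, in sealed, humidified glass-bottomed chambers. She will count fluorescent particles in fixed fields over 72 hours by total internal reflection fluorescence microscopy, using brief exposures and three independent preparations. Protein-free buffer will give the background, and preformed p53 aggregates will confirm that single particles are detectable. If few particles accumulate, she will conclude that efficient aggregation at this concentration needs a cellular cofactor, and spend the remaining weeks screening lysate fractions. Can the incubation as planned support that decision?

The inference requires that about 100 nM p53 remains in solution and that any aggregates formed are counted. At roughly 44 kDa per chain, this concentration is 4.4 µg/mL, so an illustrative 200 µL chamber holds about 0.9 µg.

This amounts to 20 pmol of protein sharing the chamber with 4 nmol of thioflavin T. With so much of an aggregate-binding molecule present from the start, it matters whether the same particles would form in its absence. The preformed aggregates cannot settle that, since they show only that a completed particle can be stained and seen.

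The ratio alone does not prove interference, and many fibril assays tolerate 20 µM dye. What happens with p53 is an empirical matter that no calculation here would reveal: at low protein concentrations, its aggregation tends to be held back by 10 µM dye or more. Around 1 µM usually has little effect and is enough for single-particle imaging.

Few particles under the planned conditions could therefore reflect inhibition by the stain, and would not justify a lysate screen. The student should lower thioflavin T to 1 µM for the live recordings. To verify that level for her preparations, she should leave a matching chamber unstained until 72 hours, then add the same amount of dye and compare counts. If particles accumulate in either chamber, p53 can aggregate at 100 nM without a cellular cofactor.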